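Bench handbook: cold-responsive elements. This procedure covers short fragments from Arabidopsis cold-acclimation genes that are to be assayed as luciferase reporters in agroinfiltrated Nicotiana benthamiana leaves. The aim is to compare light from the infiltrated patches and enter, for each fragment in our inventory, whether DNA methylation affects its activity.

Most people would first target a methyltransferase and record unchanged light as indifference. Yet in these leaves, such a reporter can dim markedly under targeted demethylation. This is known for one methylation-activated element, so treat each new fragment's starting methylation as unknown.

1. Run dCas9-TET1cd alongside the methyltransferase, because removing methylation can reveal a dependence that adding it misses. Put UBQ1-driven dCas9-TET1cd and a guide on the construct carrying the fragment, 35S minimal promoter and luciferase.
2. Test one central guide and one at each end separately, because guide choice can decide whether a response appears.
3. Include dead TET1cd and dCas9 alone, which separate catalysis from occupancy of the DNA.
4. Include a scrambled guide and the methylation-independent LAP1 element, which expose nonspecific effects.
5. Infiltrate, spray with luciferin, and image both enzyme sets together so that conditions match.
6. Enter a fragment as methylation-activated when it dims specifically under active, targeted TET1cd, even if its methyltransferase patches stay unchanged.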